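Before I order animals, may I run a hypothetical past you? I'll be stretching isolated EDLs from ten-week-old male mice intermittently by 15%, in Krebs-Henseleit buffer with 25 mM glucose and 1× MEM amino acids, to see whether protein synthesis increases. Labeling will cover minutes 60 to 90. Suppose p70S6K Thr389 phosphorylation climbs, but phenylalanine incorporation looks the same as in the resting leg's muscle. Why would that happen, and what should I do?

That is the result to expect in your buffer. Stretch activates mTOR there without a detectable increase in synthesis, while in high-glucose DMEM it increases both. Nobody has established why. DMEM might provide something the buffer lacks, an idea that is untested, or a real rise in buffer might be obscured by noise or batch variation. The remedy works either way.

I would plan on DMEM from the first animal. Hold it at 37 °C, gas it with 95% O₂ and 5% CO₂, and put in fresh medium each half hour. Keep your labeling window, rest the opposite EDL in the same medium, and judge the response by incorporation. Do your blots on DMEM muscles as well.

If you have a reason to prefer buffer, run stretched and resting pairs from several mice in each medium, with matching tracer and total phenylalanine. This can identify a usable bath, though it won't explain a difference. Keep the buffer if incorporation clearly rises in it, and go with DMEM if it rises only there.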